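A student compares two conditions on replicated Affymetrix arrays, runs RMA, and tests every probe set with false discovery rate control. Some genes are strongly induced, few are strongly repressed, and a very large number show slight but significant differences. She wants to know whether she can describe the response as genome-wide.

Reporting that straight away could mistake a normalization artifact for widespread regulation.

Question 1: How could most of her hits be misleading?

RMA can leave intensity-dependent bias, especially when induction outweighs repression. Unchanged genes with little variance then pass the test.

Question 2: How would she find out?

She should graph the difference between log2 group means against their average, with a lowess line. She should likewise graph each array x against r, the gene-wise mean with 25% trimmed from either end. Bends away from zero, with hits following them, suggest artifact.

Question 3: What should she do about a bend?

Starting from N noncontrol probe sets, she ranks within arrays and drops the (N − 5000)/4 with the largest rank variance across all arrays. Four rounds, re-ranking each time, leave 5,000. Using only these, to protect real induction, she fits lowess (span 0.25) to x − r versus (x + r)/2 for each array and subtracts the interpolated curve from all its values. She checks for flatter plots and tighter replicates, then retests and compares lists. Lost hits are questionable rather than proven false.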